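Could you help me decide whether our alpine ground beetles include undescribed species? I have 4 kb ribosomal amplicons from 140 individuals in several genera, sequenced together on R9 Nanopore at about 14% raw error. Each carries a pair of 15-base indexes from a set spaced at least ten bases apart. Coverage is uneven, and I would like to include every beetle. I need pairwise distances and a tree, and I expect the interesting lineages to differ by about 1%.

Each tip on your tree will be a consensus of reads assigned to a beetle through two error-ridden indexes. That assignment decides whether a 1% difference means anything. Allowing four edits would fill out your weak samples, but indels, heavily damaged indexes and matches to flanking DNA let other beetles' reads in despite the spacing. Consensus error can then climb from a few tenths of a percent to a couple of percent, enough to invent or obscure your lineages.

1. Demultiplex with both indexes required and at most two edits in each. Set the primer tolerance separately. This step matters most.
2. Filter by quality and length, then count. Require 30 reads per beetle and aim for 100 or more.
3. Try three edits for beetles below 30. Resequence any that still fall short, and leave them off the tree meanwhile.
4. Cluster each beetle's reads and identify the clusters. Other genera from the pool suggest index crossover. Fungi, mites and prey may have been amplified from the beetle itself, so stricter matching will not remove them.
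5. Build and polish a consensus from each beetle's own reads.
6. Check the threshold, because these cutoffs have limited support across taxa and pipelines. Demultiplex at several settings and stay below any jump in the share of wrong taxa or unused index pairs.
7. Obtain independent references for a few well-covered beetles. Compare with and without indels, expecting around 0.1–0.2% error. Rebuild from repeated random subsamples at several depths, and sequence more if error is still falling at your working depth.
8. Align the accepted sequences, calculate distances and infer the tree. Treat differences near your measured error as unresolved, and check candidate species against morphology and another locus.

If a well-covered beetle moves onto a long branch only under looser matching, distrust that branch.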